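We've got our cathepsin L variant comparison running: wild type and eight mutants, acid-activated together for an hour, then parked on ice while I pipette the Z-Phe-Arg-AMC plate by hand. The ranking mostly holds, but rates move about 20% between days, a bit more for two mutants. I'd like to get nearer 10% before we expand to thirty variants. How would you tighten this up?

My best bet is the variable wait after activation. Mature cathepsin L can digest itself, oxidize and stick to plastic even on ice, and less stable mutants suffer most. I'd make these changes in order.

1. Prepare the plate first and fix the interval between activation and reading. Prewarm it, start reactions with a multichannel pipette using at least 10 µL, and vary the positions of triplicates between days.
2. Hold and dilute the enzymes in low-binding tubes at pH 5.5 with 1 mM EDTA and 0.01% Brij-35. Use single-use enzyme aliquots and add fresh DTT to 2 to 5 mM.
3. Check activation at 15, 30, 60 and 120 minutes by activity and gel, since an hour may not put every mutant on its plateau.
4. Use one aliquoted substrate stock, keep DMSO constant and fit rates below 10% conversion. Include AMC standards and wild type on every plate.

To find the main source, assay wild type and the two noisier mutants after 0, 30 and 60 minutes on ice. Falling rates implicate the hold. Also divide your existing rates by each day's wild type. If the scatter shrinks, a shared day effect is responsible, and normalization may already get you near 10%.

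If those two remain noisy, titrate each activation with E-64 and report rates per active site. For thirty variants, use staggered batches of about ten, each with wild type.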